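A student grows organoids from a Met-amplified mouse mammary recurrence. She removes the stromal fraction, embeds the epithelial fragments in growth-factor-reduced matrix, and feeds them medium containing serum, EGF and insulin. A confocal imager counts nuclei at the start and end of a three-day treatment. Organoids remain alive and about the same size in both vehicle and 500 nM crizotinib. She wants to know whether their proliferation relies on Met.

**1. Do the images establish that Met is dispensable?**

No. The untreated organoids did not expand, so there was almost no proliferation to block. Amplified Met can still require hepatocyte growth factor (HGF). Discarding the stroma removed a likely source, and her supplements may not compensate.

**2. How should she repeat the experiment?**

She should embed fresh fragments with 250 ng/mL HGF from day one, maintain a few wells without it, and verify by qPCR that amplification persists. She should then wash and divide the supplemented organoids among vehicle, HGF, 500 nM crizotinib, and both agents, treating non-amplified organoids likewise. After three days, she calculates log2(final nuclei/starting nuclei) and compares drug with vehicle at matching HGF levels.

**3. What would demonstrate a need for ligand, and is it guaranteed?**

Growth and phospho-Met should rise with HGF and fall when crizotinib is included. That is not guaranteed, because direct evidence is sparse and laboratories disagree. Her unsupplemented wells provide the check: drug-sensitive growth there would suggest constitutive or autocrine signaling.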